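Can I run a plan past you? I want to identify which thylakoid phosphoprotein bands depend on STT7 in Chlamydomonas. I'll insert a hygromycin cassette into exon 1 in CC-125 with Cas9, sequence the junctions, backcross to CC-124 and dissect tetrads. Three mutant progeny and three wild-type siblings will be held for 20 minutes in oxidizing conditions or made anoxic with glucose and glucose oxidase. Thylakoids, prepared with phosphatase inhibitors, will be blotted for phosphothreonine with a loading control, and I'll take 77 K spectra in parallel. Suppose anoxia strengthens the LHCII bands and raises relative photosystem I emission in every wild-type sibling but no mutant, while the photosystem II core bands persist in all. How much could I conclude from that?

Anoxia reduces the plastoquinone pool, which activates STT7 through the cytochrome b6f complex. Phosphorylated LHCII then associates with photosystem I and raises its relative emission at 77 K, so your blot and spectra report successive steps of the same response.

Transformation can occasionally leave a clone diploid or carrying a large duplication, but to mislead you that change would have to survive the backcross and follow the cassette. A diploid parent would reveal itself through poor tetrad viability, and an unlinked duplication would sort into all three mutants and none of their siblings only about one time in 64. It would also have to abolish exactly the response expected of STT7 while sparing core phosphorylation. With sequenced junctions and consistent sibling comparisons, that is too unlikely to alter the reading.

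You could conclude with good confidence that STT7 is required for the anoxia-induced phosphorylation of those LHCII bands and for the transition to state 2. The photosystem II core bands do not require STT7, so another kinase can phosphorylate them, and their persistence also shows that the mutant preparations retained detectable phosphoproteins. This establishes dependence in the cell, which is what you set out to identify, although it does not by itself show that STT7 acts directly on every dependent band.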